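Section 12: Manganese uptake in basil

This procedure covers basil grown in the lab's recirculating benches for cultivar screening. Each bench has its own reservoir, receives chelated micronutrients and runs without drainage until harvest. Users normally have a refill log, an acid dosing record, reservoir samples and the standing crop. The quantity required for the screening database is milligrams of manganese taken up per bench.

1. Keep the plants for analysis. Between none and more than half of the manganese leaving a reservoir may never be found in the crop, and chelation and steady pH do not guarantee agreement.
2. Assay fresh feed and total the fill, refills and acid additions, because actual inputs can differ from the recipe.
3. Dry, weigh and assay young leaves, mature leaves, stems and roots separately, because their concentrations differ.
4. Sum dry mass × concentration across tissues and subtract any transplant content. Enter this as uptake, since it counts only manganese found in the basil.
5. Compute (uptake + final solution concentration × final volume) / total input for several elements. Recoveries of 90 to 110% for the others make a general measurement error an unlikely explanation for low manganese.
6. Label any manganese deficit "unaccounted for." Its cause is unconfirmed, and roots cannot be presumed to contain it.
7. If the plants were discarded, enter depletion as an upper bound. Apply no correction factor, because the gap varies too widely between systems.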